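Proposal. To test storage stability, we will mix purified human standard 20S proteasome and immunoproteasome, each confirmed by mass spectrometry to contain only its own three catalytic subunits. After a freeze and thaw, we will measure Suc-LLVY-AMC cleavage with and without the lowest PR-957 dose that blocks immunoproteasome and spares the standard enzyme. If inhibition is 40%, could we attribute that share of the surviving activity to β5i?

Review. Other proteases that cleave this substrate are the usual worry, but your enzymes are purified.

More interesting is the use of one minimal input to decide what responds, since weaker responders can go uncounted. Gentle pressure gradients slow contractions in short rat lymph vessels but rarely in healthy long ones, probably because the shear is too low.

That error needs a less responsive member in the sample. Tissue can supply one, the β1–β2–β5i intermediate, which needs extra PR-957 and is otherwise partly counted as standard proteasome. Your mixture contains only the two forms used to set the dose, and assembled particles don't trade catalytic subunits.

So yes, β5i would supply about 40% of the activity. Keep the planned dose, calculate inhibition as 1 − treated rate/vehicle rate, and assign the rest to standard proteasome.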